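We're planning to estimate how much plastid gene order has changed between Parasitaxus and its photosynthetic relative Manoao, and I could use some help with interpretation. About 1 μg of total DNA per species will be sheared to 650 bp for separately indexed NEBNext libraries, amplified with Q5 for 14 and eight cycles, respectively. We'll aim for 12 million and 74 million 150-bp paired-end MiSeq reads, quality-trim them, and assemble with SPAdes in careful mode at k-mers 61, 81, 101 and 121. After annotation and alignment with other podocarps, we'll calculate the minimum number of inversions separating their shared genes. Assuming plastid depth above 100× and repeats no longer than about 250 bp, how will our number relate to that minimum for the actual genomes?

The inversion count depends only on the order and orientation of shared genes, so what matters is whether SPAdes could make a false join. That risk arises mainly at repeats too long for the data to bridge. A 250-bp repeat exceeds your largest k-mer and will create a branch in the assembly graph, but a 650-bp fragment can span it with both reads anchored in unique sequence. At over 100× depth, each copy should be bridged by roughly dozens of pairs, leaving little room for the choice of assembler to alter the structure.

The unequal read totals won't matter once both plastomes exceed that depth. Fourteen PCR cycles may add duplicates and some unevenness, but occasional chimeras won't outvote the correct junctions.

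You should therefore recover the predominant gene order in each species, and your number should equal the minimum number of inversions separating the shared genes in the actual genomes.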